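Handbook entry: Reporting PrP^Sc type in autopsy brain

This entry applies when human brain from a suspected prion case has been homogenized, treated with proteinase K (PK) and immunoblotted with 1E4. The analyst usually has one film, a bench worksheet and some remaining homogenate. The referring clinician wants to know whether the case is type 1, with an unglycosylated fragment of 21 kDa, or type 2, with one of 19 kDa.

1. Check the PK concentration first. If it was 5–10 µg/ml, record the band size and conditions with "type undetermined." At these doses, 1E4 can display 19 kDa from type 1 or PK-sensitive abnormal PrP, so too little digestion can lower the apparent size.
2. Incubate matched aliquots with 0, 5, 10, 25, 50 and 100 µg/ml PK for one hour at 37 °C, to reveal which fragment lasts.
3. Treat type 1, type 2 and non-CJD controls identically. The dose thresholds rest on very few brains and may vary between laboratories.
4. Probe duplicate blots with 1E4 and 3F4, because true type 2 should appear with both.
5. Interpret lanes above 25 µg/ml, usually 50 or higher, where the controls read 21 kDa, 19 kDa and blank, respectively. The lasting band gives the type. Suspect a mixture only if both bands last, since type 1 alone can shift from 19 to 21 kDa.
6. Withhold a type if the signal fades near 25 µg/ml and 3F4 is negative. This may be PK-sensitive PrP^Sc, so request immunohistochemistry against non-CJD tissue and PRNP sequencing.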